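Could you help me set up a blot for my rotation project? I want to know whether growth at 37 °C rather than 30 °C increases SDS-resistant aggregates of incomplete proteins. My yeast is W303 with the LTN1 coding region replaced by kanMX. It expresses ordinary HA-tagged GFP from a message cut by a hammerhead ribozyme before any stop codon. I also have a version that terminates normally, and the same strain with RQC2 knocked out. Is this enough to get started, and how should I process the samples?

Yes, you can start with what you have. I would ask for new constructs if your cells still made Ltn1, which marks stalled proteins for destruction through their lysines. You would then need a lysine-free carrier that accumulates well, such as Protein A ZZ ahead of the ribozyme, because lysine-free GFP can pick up CAT tails yet show no aggregates. Your kanMX replacement has removed that ligase. Rqc2 can add its alanine-threonine tails to your ordinary GFP, and there is no reason to mutate it.

Here is how I would run the experiment.

1. Pilot the reporter at 30 °C. Make sure you can see aggregates there before comparing temperatures.
2. Start at least three separate cultures and split each between 30 °C and 37 °C. Do likewise for your terminating construct and your RQC2 knockout.
3. Collect cells during exponential growth at similar densities, keeping the time at temperature consistent between repeats.
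4. Break them with glass beads in cold buffer containing protease inhibitors. Remove debris with just five minutes at roughly 1,000 g. A full-speed spin would throw away the material you want.
5. Match protein concentrations, boil in SDS and load each temperature pair side by side.
6. Leave the stacking gel attached during transfer. Record a total-protein stain, then probe for HA without saturating the image.
7. Measure the short smear over the monomer and the smear high in the lane separately, correcting for loading. Only the high one reports aggregation. Exclude any crisp band from uncleaved message.
8. Compare the two halves of each culture, and check whether total reporter changed too.

Both smears should vanish without RQC2. If high material appears at 37 °C in that knockout or with the terminating construct, heat is causing some aggregation independently of tails. If those lanes stay clean, a reproducibly stronger high smear supports your idea.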